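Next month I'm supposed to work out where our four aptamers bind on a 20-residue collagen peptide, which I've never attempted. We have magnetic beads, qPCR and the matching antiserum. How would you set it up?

I'd immobilise the full peptide and compete with soluble variants, reading bound aptamer by qPCR. Order the 20-mer with biotin on a spacer, an untagged copy, a scramble, and six 10-mers offset by two residues. Match the selection target's hydroxyprolines and attachment end. Check first whether it forms a triple helix, by circular dichroism if necessary, because short fragments won't reproduce that. If it does, use full-length substitutions instead.

Start with 10 µL of peptide-loaded streptavidin beads, blocked with biotin, and 1 to 10 nM folded aptamer in 100 µL of selection buffer with 0.05% Tween and 0.1 mg/mL tRNA. Preincubate each aptamer with competitor at 1, 10 and 100 µM for 30 minutes, add beads for another 30, wash three times, and elute at 95°C. Run triplicates, including bare beads and no competitor. Use the lowest peptide loading that gives about five cycles over background, since crowded beads hide competition.

Fragments that compete should share the binding site. Follow with alanine substitutions across that region, or the whole peptide if no fragment works. In a helical peptide, leave the glycines alone.

While the peptides are being made, try blocking with antiserum against preimmune serum, and competing the aptamers against each other at 100-fold excess if your primers distinguish them. Treat that as rough grouping, because neighbours on such a short peptide can block each other. Keep any aptamer the antiserum fails to block, since even a polyclonal can leave part of a 20-mer uncovered. To check, capture the antibodies on protein A beads, incubate with or without untagged peptide, wash, and measure aptamer binding as above. Higher recovery with peptide supports a separate site.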